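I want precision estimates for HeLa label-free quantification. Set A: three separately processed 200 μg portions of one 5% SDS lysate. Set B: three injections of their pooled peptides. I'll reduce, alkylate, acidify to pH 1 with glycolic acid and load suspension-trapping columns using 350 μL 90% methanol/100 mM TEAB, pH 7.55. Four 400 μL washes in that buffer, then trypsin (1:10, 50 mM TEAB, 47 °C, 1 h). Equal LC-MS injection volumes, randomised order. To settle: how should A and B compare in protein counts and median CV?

Suspension trapping works because acidified, SDS-denatured protein forms fine aggregates in high methanol. The filter retains these while detergent and salts wash through, and trypsin then releases peptides. Each Set A sample carries its own variation from aliquoting, trapping, digestion and elution, plus LC-MS variation. Pooling removes the preparation differences from Set B, leaving only injection, measurement and data processing.

Could using glycolic acid instead of the usual phosphoric acid upset this? It would have to prevent aggregation or remain on the column and inhibit trypsin. Aggregation depends mainly on denaturation and methanol, with no specific need for phosphate. Glycolic acid is weak, so approaching pH 1 takes a lot of it, but it is very soluble in methanol. Four washes pass 1.6 mL of buffer through a bed holding roughly tens of microlitres at most, so digestion will proceed at the pH of the TEAB. Both sets also come from the same digests and share any modest change in recovery. The substitution should not alter the comparison.

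Protein counts per run should be nearly equal, probably within a few percent. The same peptides are present at about the same load, so depth is set mainly by the gradient and instrument. Counts may scatter slightly more in A, because equal injection volumes carry differences in peptide yield into the runs.

Median CV should be lower in B. As rough estimates for normalised protein intensities, expect 5 to 10% for B and 8 to 15% for A, with low-abundance proteins noisier in both. Calculate CVs on unlogged intensities for proteins quantified in all six runs. Set A gives the precision of the workflow from lysate onward, B gives LC-MS precision, and the square root of the difference between their squared CVs approximates the contribution from preparation.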